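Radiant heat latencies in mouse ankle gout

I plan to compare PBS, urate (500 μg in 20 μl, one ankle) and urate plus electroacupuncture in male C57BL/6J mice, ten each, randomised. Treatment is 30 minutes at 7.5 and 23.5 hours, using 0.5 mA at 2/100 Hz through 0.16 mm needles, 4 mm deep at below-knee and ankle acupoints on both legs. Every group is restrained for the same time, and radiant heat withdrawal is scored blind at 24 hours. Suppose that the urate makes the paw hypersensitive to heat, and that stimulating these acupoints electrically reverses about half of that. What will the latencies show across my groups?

Only your treated mice are needled, so pricking and extra handling could lengthen their latencies regardless of the current. To explain the result, that would have to undo a substantial part of an established inflammatory hypersensitivity. Fine needles left in place without stimulation usually do much less than thirty minutes of electrical stimulation, and the main stressor, restraint, is shared. I would expect a small addition at most. A needled group without current would be needed only to assign the benefit specifically to the electricity.

Restraint itself can briefly dull pain, and your second session ends just as testing is due. This could lift latencies in all groups, but it is unlikely to erase the urate effect or change their order. Give every mouse the same settling period on the glass, roughly half an hour, and keep the glass dry, since urine alters heat transfer.

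You should see the longest latencies with PBS, clearly shorter ones with urate, and electroacupuncture about midway. As a rough illustration, if PBS gives 10 seconds and urate 4 seconds on the injected side, treated mice should give about 7 seconds. That reflects relief shortly after treatment, without showing how long it lasts.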